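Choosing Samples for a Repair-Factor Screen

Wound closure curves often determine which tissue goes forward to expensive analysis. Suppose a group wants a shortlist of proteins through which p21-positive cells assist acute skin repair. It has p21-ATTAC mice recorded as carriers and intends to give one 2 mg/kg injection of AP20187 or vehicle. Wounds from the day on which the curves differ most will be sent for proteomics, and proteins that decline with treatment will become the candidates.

Treated wounds reveal lost repair signals only when the source cells are removed while they are needed. At this dose heterozygotes may escape ablation, probably through insufficient caspase, leaving a shortlist of noise. Therefore breed homozygotes for both arms, confirming that they lack the empty locus.

Stored transcripts supply p21 as soon as 90 minutes after injury, so treat just before wounding and select samples from days 1–3. Because laboratories report mixed outcomes, verify dermal depletion by p21 immunostaining at 24 hours before submitting tissue. If heterozygote curves coincide, suspect transgene dosage first.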